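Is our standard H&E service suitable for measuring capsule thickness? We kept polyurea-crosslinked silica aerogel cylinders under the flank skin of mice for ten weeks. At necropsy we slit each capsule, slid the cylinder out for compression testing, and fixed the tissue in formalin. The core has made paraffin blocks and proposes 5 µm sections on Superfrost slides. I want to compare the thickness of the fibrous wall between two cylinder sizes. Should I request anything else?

**Best answer:** The standard service is fine. Slide choice becomes a concern when the aerogel itself is in the section and must stay visible. It readily comes off Superfrost, silane and poly-L-lysine slides early in staining, and egg albumin-coated glass is then the best-supported option. Your cylinders went for compression testing before fixation, so your blocks hold ordinary fibrous tissue, which should adhere as usual.

Ask the core to cut perpendicular to the capsule wall, because oblique cuts exaggerate thickness. Code the slides and measure at evenly spaced positions, following the same rule in both groups. Skip the slit and any torn or folded stretches. Average the readings for each capsule, and treat the mouse as the experimental unit when comparing sizes.

You will see an empty, possibly collapsed cavity, which is simply where you took the cylinder out. Mention the removal in your methods, since some of the innermost cells may have left with it, and go ahead with the order.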